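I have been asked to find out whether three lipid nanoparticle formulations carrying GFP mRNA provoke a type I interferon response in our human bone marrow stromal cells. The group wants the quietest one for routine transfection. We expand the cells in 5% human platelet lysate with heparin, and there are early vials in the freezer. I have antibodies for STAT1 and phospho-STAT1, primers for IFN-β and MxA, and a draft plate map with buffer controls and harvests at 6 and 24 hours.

Before dosing anything, I need to know whether my control cells are resting. Human platelet lysate (hPL) can itself switch on IRF3, STAT1, IFN-β and MxA in glioblastoma cells, and signalling persists at 2.5%. The evidence is narrow and does not separate lysate from heparin, so I must check stromal cells myself.

Buffer controls would share any activation. If particles add signal S to baseline B, fold change is 1 + S/B, so a high baseline could make an irritating formulation look quiet. Primed cells might also overreact. I therefore need cells grown without hPL.

1. I will thaw an early vial in its usual medium and, at the first passage, split it into hPL and heparin-free 10% fetal bovine serum (FBS).
2. I will allow two or three passages. That is a guess, since the time needed for activation to fade is unknown.
3. I will seed untreated cells at equal density in FBS, FBS plus heparin, and hPL, then harvest three independent cultures at 6 and 24 hours.
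4. I will blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA. For 2^(−ΔΔCt), ΔCt is target Ct minus reference gene Ct, and ΔΔCt is the sample's ΔCt minus that of the FBS control. Giving each medium its own calibrator would erase the difference I am looking for.
5. I will proceed once the FBS baseline is low and stable across passages, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If the baseline stays high, I will adapt for longer or find stock never grown in hPL.
6. I will bank the adapted cells, then test particles and matched buffer in one FBS lot.

If both media give equally low baselines and similar responses, we can keep hPL. If we must keep it regardless, I will confirm our choice in hPL-free medium.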